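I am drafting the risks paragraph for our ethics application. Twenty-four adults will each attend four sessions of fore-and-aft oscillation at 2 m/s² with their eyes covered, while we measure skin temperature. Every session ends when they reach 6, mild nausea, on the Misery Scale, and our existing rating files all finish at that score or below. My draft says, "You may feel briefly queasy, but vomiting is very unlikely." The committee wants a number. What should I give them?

Tell them to expect roughly a quarter of participants, about six, to retch or vomit at some point across four sessions. Mild nausea can become vomiting within 30 seconds, and files that end at the cutoff conceal this.

Write, "Roughly one person in four may retch or vomit, even though we stop at mild nausea." Evidence is thin, and the fraction could approach half, so record events after each stop.

If that is unacceptable, stop at the first rating of 5 or higher, explaining that this precaution is untested and vomiting remains possible.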